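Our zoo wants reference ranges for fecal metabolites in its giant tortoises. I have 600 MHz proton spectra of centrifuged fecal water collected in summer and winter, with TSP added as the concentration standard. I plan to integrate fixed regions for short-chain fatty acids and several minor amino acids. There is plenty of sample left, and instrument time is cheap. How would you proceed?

With material and time available, I would ultrafilter. Centrifugation can leave large molecules in solution, and these probably cause the variable hump often seen at 1–5 ppm. Fixed regions count it as metabolite, however narrow TSP looks. If it supplies a fifth of an integral, your value is 25% too high. The minor amino acids are most vulnerable.

First, superimpose your spectra at identical scale and enlarge that range. Level, matching baselines mean the existing data will do. If they diverge, wash 3 kDa centrifugal filters ten times to clear their glycerol, and spin the fecal water through at 14,000 × g for 30 minutes at 4 °C. Add TSP to the filtrates and record them again, treating both seasons identically.

Confirm that the baselines now agree, and compare old and new integrals to gauge the bias. Build your ranges from the filtrates alone. Support for this approach is limited and comes from other species, and clogged membranes can retain metabolites, so spike known amounts into a few samples before filtration to check recovery.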